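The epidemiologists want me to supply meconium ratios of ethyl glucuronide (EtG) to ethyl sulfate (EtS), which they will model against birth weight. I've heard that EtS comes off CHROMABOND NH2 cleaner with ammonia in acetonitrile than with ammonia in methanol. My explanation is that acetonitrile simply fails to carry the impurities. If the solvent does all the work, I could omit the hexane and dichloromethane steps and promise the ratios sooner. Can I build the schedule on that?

I can plan on the cleaner fraction from the full procedure, but my explanation is only a possibility. Methanolic ammonia does leave large interferences with meconium, however well it recovers standards. At the bench, ammonia in acetonitrile does release EtS with EtG and impurities still retained. Those eluents aren't being compared on equal terms, though, and differences in loading and washing could also account for the improvement. Crediting the solvent alone is the assumed step in my argument, so it can't justify cutting anything. An interference in either measurement could distort the ratio and carry into the birth weight model.

To earn the shortcut, I would have to run spiked meconium through both versions, assay each fraction for EtG, EtS and interferences, and see recovery and cleanliness maintained.

The complete method needs no such wait, so I'll base the delivery date on it. I will keep hexane and dichloromethane, collect EtS with ammonia in acetonitrile, wash out impurities with 1% formic acid in methanol, collect EtG with 3%, and calculate the ratios from matrix-matched calibration.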